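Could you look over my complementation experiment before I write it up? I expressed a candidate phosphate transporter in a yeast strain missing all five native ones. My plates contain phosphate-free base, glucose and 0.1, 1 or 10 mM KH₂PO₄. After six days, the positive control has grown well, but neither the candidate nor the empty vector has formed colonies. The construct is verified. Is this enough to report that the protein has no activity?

Inorganic phosphate is the only phosphorus source on your plates, so the candidate has to feed the cell unaided. A slow transporter could be working and still produce no colonies. Give the cells a basal supply before you decide.

Grow fresh precultures in selective medium with 1 mM glycerol-3-phosphate (G3P), which the mutant can use without those five transporters. Wash them and starve them of phosphorus for four hours. Add a zero-phosphate level to your range, then pour every level twice, with 1 mM G3P in one copy. Spot tenfold dilutions from an OD₆₀₀ of 0.5, including the empty vector, positive control and wild type throughout. At 28°C, inspect the G3P copies after about three days and keep the others for six.

Look for growth beyond that of the neighboring empty vector, since G3P feeds both. A lead that depends on added phosphate suggests weak transport, whereas the same lead on G3P alone does not establish it. Experience with this supplement is limited, so verify any lead in liquid culture and use radiolabeled phosphate uptake for proof.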